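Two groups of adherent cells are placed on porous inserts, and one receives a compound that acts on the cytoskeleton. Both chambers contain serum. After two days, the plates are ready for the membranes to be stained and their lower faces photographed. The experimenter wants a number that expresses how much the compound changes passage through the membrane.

Count the cells in the lower well and add them to those on the underside. The reason follows from what a cell can do after crossing.

It either stays attached, joining U, or detaches to float or settle, joining D. Total crossing is therefore C = U + D. If a fraction f detaches, staining shows U = C(1 − f). The treated-to-control ratio of U equals that of C only when f is the same in both groups, yet a cytoskeletal compound may change f. Algebraically, doubling C while halving the retained fraction leaves U untouched.

No general value of f is established, so measure it. For the membrane and the floor separately, multiply mean cells per field by surface area divided by field area. A 6.5 mm membrane is about 0.33 cm², and a 24-well floor is about 1.9 cm². Add viable cells pelleted from the lower medium to the floor total to obtain D.

Report U, D, their sum, and f = D/(U + D). This derivation ignores division and death, so check viability and repeat with mitomycin C titrated to stop division without killing.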